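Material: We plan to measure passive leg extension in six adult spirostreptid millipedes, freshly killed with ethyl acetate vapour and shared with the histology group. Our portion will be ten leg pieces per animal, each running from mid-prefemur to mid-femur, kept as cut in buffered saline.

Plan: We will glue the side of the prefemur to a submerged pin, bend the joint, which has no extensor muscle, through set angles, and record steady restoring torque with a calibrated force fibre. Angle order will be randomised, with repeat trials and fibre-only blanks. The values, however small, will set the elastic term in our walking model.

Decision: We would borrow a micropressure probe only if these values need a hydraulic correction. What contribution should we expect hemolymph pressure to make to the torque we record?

Our pieces are cut through the prefemur and the femur, so the hemolymph space is open to the bath on both sides of the joint. In a living millipede, extension without an extensor muscle could come from both elastic recoil and pressure supplied by the trunk. Cutting the leg removes that supply. With the piece submerged, the saline presses equally inside and outside the joint membrane, leaving no sustained pressure difference to produce torque.

Bending will displace a little fluid, and muscle packed into the segments could slow its escape. That would give a torque that decays after each step, whereas we are recording the steady value. To hold pressure, the joint would have to be sealed on both sides. We are gluing the side of the prefemur, which leaves the ends clear, and even if a clot blocked one end, the other would still drain. Submersion also keeps surface tension away from the joint, and our blanks cover forces on the fibre itself.

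What remains is the recoil of the cuticle and joint membrane, together with whatever flexor tissue is still attached. That tissue could stiffen after ethyl acetate killing or swell in saline, so our values describe the passive joint as prepared. However, bending shortens the flexor and should tend to slacken it, and our randomised repeats should reveal drift during the measurements. Any such effect would come from the tissue, and a hemolymph pressure reading would not correct it.

A very small torque would not mean that a correction was missing, either. It might suggest that living animals rely on pressure or ground contact to extend the leg, but those would be separate terms in our walking model. Folding them into the elastic term would misstate the stiffness.

We should expect effectively zero contribution from hemolymph pressure, and we can be very sure of that because the pieces are open. We will go ahead as planned without borrowing the probe.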